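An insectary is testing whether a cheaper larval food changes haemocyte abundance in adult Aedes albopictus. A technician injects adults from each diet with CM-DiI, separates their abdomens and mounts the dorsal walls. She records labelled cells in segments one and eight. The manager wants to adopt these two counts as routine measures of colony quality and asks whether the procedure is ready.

**1. Which count is more likely to mislead, and why?**

The segment one count may be too low. Separating the abdomen disrupts adjacent flight muscle, allowing it to incorporate CM-DiI and outshine nearby haemocytes. Segment eight is distant from that muscle, so dissection should be acceptable there.

**2. How should the technician obtain a better count?**

She should look through the dorsal cuticle of the undissected adult. After injection and 20 minutes of live incubation at 27°C, she should anaesthetise it with cold and hold it on a slide, wings aside and thorax free of pressure. She should then count promptly within set boundaries. Trimming muscle from a mount would only damage more fibres.

**3. What needs checking before this becomes routine?**

The benefit in this species is uncertain, and its dark cuticle and scales may conceal cells. She should confirm visibility on both diets, then count some adults before and after dissection. Subtracting each later count from the earlier one estimates the loss, while newly labelled fibres support masking as its cause.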